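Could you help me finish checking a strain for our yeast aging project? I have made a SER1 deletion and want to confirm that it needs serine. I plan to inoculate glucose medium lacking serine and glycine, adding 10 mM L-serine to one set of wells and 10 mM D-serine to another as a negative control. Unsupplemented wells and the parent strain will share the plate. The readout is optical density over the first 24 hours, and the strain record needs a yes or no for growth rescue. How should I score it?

The natural first move is to compare growth with L-serine against growth in the negative controls, and that is the right move here.

D-serine becomes a doubtful control when the outcome is survival in spent medium. At 10–30 mM it can lengthen the life of stationary-phase yeast, though less than L-serine does, so using it as the sole baseline understates the total benefit. Your dose is in that range, but you are scoring growth rescue. D-serine does not replace L-serine as a nutrient, which is exactly the property your negative control needs.

1. Grow several independent colonies of the mutant and parent in medium containing L-serine, so that all begin healthy.

2. Wash the cells twice in sterile water to remove carried-over nutrients, and resuspend them in the dropout medium.

3. Inoculate your three conditions at the same low density, such as an OD600 of 0.05. Keep the volumes equal, supply any other nutrients the background requires, and leave some wells free of cells as blanks.

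4. Incubate at 30 °C with shaking, and record optical density at regular intervals. Fill the outer wells with water to limit evaporation.

5. Subtract the blanks and plot each culture. Confirm that the parent grows without added serine, which shows that the medium is otherwise adequate.

6. Score rescue as positive if the mutant grows steadily with L-serine while showing little or no growth in the D-serine and unsupplemented wells. A small early rise can come from stored nutrients. If the unsupplemented mutant keeps growing, recheck the medium and the genotype.

If you see the expected pattern, record the strain as requiring serine in this medium and as rescued by the L-isomer. Your planned plate is enough to support that entry.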